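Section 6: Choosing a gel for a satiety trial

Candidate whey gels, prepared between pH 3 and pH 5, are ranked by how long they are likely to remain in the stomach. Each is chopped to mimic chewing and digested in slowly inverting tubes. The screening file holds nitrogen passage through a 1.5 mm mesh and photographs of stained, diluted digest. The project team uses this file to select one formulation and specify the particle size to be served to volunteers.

Establish what causes retention before specifying a size. Chopped pH 3 gel can stick into lumps that withstand inversion and sit on the mesh, although an equally fine pH 5 gel drains through. Diluted or undigested samples make the obstacles look too small.

1. Rerun each candidate with an extra tube per sampling time. Tip it carefully into a dish and photograph it untouched in its digestive fluid. This preserves what the mesh meets.
2. Slant the dish and treat whatever slides together as a single body. Leave watershed off, because it cuts lumps apart.
3. Tabulate the percentage of area in bodies whose diameter, 2√(area/π), exceeds 1.5 mm, for comparison with retention.
4. Disperse the material held on the mesh. If its fragments are under 1.5 mm, suspect adhesion, which a particle size specification will not control.
5. Repeat the finalists with a reciprocating probe and gradual acidification. Retention due to lumps can largely vanish under these conditions, making it a weak basis for a human trial.

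The lump explanation rests mainly on visual observation, so confirm it in replicate tubes before selecting.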